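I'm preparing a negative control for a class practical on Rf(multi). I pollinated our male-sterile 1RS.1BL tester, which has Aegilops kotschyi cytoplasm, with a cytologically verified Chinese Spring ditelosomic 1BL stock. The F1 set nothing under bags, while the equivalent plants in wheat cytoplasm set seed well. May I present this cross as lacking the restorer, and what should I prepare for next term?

Yes, you may. A sterile F1 needs retesting by backcross when the father supplies a 1BS arm, since a functional restorer there can fail to show in that generation. Your father is ditelosomic 1BL, so the entire short arm, including Rf(multi), is missing. Neither parent supplied the locus, and the straightforward reading holds. Sow more of the same F1 with its wheat-cytoplasm counterpart and a known single-dose restorer, bag the heads before flowering, and have the students count seeds per spikelet.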